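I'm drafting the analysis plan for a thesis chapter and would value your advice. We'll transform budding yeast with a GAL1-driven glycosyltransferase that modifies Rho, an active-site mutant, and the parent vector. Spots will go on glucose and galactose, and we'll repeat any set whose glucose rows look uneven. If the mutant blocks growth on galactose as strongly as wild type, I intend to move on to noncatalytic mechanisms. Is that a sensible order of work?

Make the glucose comparison part of the analysis before you turn to other mechanisms. Several tyrosine-modifying enzymes in this class reduce yeast growth without induction, and their catalytic mutants relieve that inhibition, even though both forms stop growth on galactose. That has been established in only one strain, so let your own plates show whether it applies. Your repeat rule could throw away the very sets that answer your question.

Control loading beforehand by bringing fresh transformants to an A600 of 1.0. Spot fivefold dilutions of all three on each sugar, grow them at 30 °C for three to five days, and make sure the vector grows. Compare wild-type and mutant abundance following a brief induction, since having less protein could also improve growth.

Score glucose if wild type alone is inhibited there, and score galactose if both grow normally on glucose. Inhibited wild type beside a growing, comparably expressed mutant demonstrates catalytic dependence in that condition. If you get only equal inhibition, keep the question open and try weaker expression next.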